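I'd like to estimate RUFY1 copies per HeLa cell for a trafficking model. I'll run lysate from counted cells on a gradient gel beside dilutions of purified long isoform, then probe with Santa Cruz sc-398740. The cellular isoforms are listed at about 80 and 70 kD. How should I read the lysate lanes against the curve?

A calibration converts whatever signal you give it, and a listed position doesn't establish whose signal that is. Anything coinciding with the target swells the estimate. In magnetic resonance spectra of mouse lumbar cord, the peak customarily called myo-inositol is probably largely glycine. Likewise, a foreign protein at an isoform's size would give your model RUFY1 molecules that don't exist.

That happens with sc-398740 in HeLa, where the 70 kD band is unaffected by RUFY1 knockdown and must be excluded as non-specific. Read only the background-subtracted 80 kD signal against the linear part of your curve, and divide by the number of cells loaded. Enter this as long-isoform copies per cell. For a total, you would need an antibody validated for both isoforms.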